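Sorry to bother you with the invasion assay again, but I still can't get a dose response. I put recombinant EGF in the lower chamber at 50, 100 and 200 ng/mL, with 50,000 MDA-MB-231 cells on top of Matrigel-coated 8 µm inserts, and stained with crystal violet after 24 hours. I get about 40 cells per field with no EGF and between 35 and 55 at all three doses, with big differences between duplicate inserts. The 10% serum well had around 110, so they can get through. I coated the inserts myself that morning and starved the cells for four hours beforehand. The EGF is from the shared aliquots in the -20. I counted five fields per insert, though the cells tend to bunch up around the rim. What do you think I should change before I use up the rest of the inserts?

I'd change the coating and dose range first. The rim bunching and poor duplicates suggest uneven Matrigel, which could hide a modest response. Your doses may also all be at or beyond the peak, since EGF chemotaxis is bell-shaped and often best around 1 to 10 ng/mL.

Before using more Matrigel, run uncoated inserts for 4 to 6 hours with 0, 1, 10 and 50 ng/mL EGF, plus serum. Starve overnight and use serum-free medium with 0.1% BSA in both chambers. Use fresh EGF with carrier protein if you can. A phospho-EGFR blot after five minutes of stimulation will check the shared stock without costing any inserts.

If migration responds, repeat the invasion assay in triplicate around the best dose. For 24-well inserts, use chilled tips to add 100 µL of Matrigel at 200 to 300 µg/mL, and let it set level for two hours at 37°C. Precoated inserts are the fallback. Seed a well-mixed suspension, check for bubbles underneath, and let the cells settle for 15 minutes before moving the plate. Swab the rim thoroughly, since leftover upper cells can look like invaders, and count the whole membrane.

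If active EGF still does little, try 0.5% serum in both chambers. These cells have mutant KRAS and high basal motility, so even a twofold increase would be respectable.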